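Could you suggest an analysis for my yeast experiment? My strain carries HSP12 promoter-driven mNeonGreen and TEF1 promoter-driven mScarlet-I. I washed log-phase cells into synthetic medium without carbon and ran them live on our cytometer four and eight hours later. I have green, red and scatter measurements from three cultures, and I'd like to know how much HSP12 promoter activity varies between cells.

First, rebuild the reporter so that the HSP12 promoter drives the strain's only mScarlet-I, and read each cell as red fluorescence height divided by forward-scatter height (FSC-H).

Carbon withdrawal strongly acidifies only some cells. Although your proteins have similar commonly quoted pKa values, those cells lose mNeonGreen fluorescence while mScarlet-I stays bright. Your current green/red ratio could therefore show two populations with identical promoter activity. Scaling to a control median would leave both peaks in place.

1. Check that the rebuilt reporter responds to a known stimulus, such as mild heat shock.
2. Repeat the shift, including constitutive controls for both colors, and exclude doublets and budding cells.
3. Confirm that constitutive red correlates with FSC-H and that red/FSC-H has one peak. Size is only an approximate proxy for general expression.
4. Add pHluorin2 to the red reporter strain, leaving out mNeonGreen. At both times, fit a two-component Gaussian mixture to its violet-excited/blue-excited green ratio. The lower group is acidic.

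Differences in red/FSC-H between those groups merit follow-up, although their growth also differs.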